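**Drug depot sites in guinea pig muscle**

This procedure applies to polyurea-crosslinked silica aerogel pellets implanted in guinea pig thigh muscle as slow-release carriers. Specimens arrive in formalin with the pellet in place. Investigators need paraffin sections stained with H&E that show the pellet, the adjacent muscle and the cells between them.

1. Embed and section normally, because the aerogel tolerates both steps.
2. Mount on egg albumin-coated glass, which can retain it through staining and coverslipping. Avoid Superfrost, silane and poly-L-lysine slides, which readily shed it early in staining and leave a pellet-shaped hole.
3. Inspect a pilot slide before dewaxing and after coverslipping to confirm that the pellet stays, because evidence for this coating is sparse.
4. Recut onto albumin if earlier slides show holes, because a washed-off pellet can be mistaken for a resorbed one.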